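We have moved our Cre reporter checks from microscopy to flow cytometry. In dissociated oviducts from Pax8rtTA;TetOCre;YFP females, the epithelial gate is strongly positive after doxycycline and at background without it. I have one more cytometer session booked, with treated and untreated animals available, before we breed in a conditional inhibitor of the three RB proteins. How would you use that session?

Run thymus from the never-treated mice, alongside treated thymus. Digest it enzymatically, gate live CD45-negative, EpCAM-positive cells, and calculate the YFP-positive fraction within that gate so thymocytes cannot bury the signal.

This driver recombines in thymic epithelium without doxycycline despite a silent oviduct, and RB family inactivation there can cause lethal overgrowth. Always sample where your allele could hurt the animal, in addition to the promoter's territory. Reports are scant, so measure this yourself. If cells are positive, pilot the cancer genotype with and without drug, monitoring breathing and thymus weight.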